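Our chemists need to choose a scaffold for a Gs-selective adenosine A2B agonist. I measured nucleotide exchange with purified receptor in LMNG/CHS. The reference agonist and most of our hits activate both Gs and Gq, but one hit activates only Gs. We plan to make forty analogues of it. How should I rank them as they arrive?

Most teams would rank analogues by their Gs-to-Gq ratio in the existing assay, but that could optimize a property found only in micelles. Detergent can erase a single coupling for a single ligand, even when the reference agonist activates both partners.

Before ordering synthesis, transfer part of your receptor batch into bicelles, starting with 12% DMPC:CHAPSO at 2.8:1. Test vehicle, saturating reference agonist and saturating hit against both G proteins in detergent and lipid, at a temperature where the receptor is stable. Compare each response with its own environment's vehicle by Dunnett's test. Then measure cAMP and IP1 in cells carrying full-length receptor.

If the hit activates Gq in lipid, its selectivity depends on the environment, and you should reconsider all the scaffolds using lipid data. If Gq stays silent in lipid and cells while the reference activates it, proceed, and rank the analogues by concentration-response curves in lipid. How often detergent misleads in this way is unknown, but checking costs much less than forty compounds.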